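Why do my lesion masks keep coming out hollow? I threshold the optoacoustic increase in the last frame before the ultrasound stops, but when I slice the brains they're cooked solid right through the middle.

Your masks are most likely hollow because the signal stops tracking temperature once tissue coagulates. In brain near 780 nm, the core's signal can peak early and fall while heating continues, probably because increased scattering reduces the light getting in. The warm rim stays bright, and your last frame captures only that ring.

Coagulation can raise the signal in other setups, so first plot a central pixel and a rim pixel against time. If the centre rises and then falls while the rim climbs or plateaus, build the mask from that interruption, using your existing recordings:

1. Average the relative change in concentric shells shaped like the focus, about 0.25 to 0.5 mm thick.
2. Fit each with A(1 − exp(−t/τ)), using only frames with the ultrasound on.
3. Flag shells that rise above noise, then turn down and fit poorly, starting with R² < 0.95.
4. Fill out to the outermost flagged shell for a rough boundary.

If the centre drops abruptly or flickers, bubbles may be blocking the signal, so try lower power for longer. If it never rises, suspect poor light penetration or limited detector bandwidth and viewing angle, which make solid objects appear as edges. Model-based reconstruction with less high-pass filtering can help with the latter.

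As a fallback, fill the enclosed holes, which is reasonable given your solid sections, though the bright rim can include tissue that warmed but survived. Either way, calibrate the outer boundary against the slices and test it on separate brains. Next time, keep recording through cooling to separate reversible heating from permanent change.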